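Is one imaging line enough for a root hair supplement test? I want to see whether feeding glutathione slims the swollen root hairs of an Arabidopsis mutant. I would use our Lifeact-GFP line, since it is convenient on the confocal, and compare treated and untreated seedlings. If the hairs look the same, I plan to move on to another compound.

Measure hair width in untagged mutant seedlings, treated and untreated, before moving on. In fission yeast hob3∆ lacking the glutathione-degrading enzyme Dug1, glutathione restores roughly normal width in untagged cells, while Lifeact-GFP cells look unchanged. The tag may mask the effect, or inspection may miss it. That is a yeast pattern, so for plants it is a reason to check.

Include a line deficient in glutathione breakdown if available, with its own untreated control, since the yeast narrows only without the enzyme. Base your decision on untreated minus treated width in untagged seedlings.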